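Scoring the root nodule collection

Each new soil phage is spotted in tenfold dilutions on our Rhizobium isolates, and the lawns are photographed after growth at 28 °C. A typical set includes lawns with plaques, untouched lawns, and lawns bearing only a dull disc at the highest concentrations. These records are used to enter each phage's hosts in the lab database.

Phages can produce progeny without forming plaques, so a disc alone leaves host status open.

1. Enter disc-only pairs as undetermined, because negative entries would hide real hosts.
2. Infect exponential-phase broth cultures at 0.1 phage per cell, so that progeny stand out.
3. Titrate cell-free samples before and after 24 hours of shaking, using the propagation strain because it shows plaques.
4. Run two independent experiments in duplicate, because counts vary.
5. Enter a host only when titre reproducibly rises beyond counting error and the phage-only control, since many discs are non-productive.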